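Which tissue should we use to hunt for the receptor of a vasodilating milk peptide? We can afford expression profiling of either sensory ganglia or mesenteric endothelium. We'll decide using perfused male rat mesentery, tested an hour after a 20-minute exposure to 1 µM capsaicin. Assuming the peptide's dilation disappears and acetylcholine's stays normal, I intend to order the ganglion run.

That pattern can arise from either tissue. Capsaicin releases neural CGRP, which nearly eliminates acetylcholine-evoked endothelial nitric oxide (NO) within an hour, while a substitute prostanoid keeps relaxation looking normal.

Before ordering, compare capsaicin and time-matched vehicle beds at that hour. Give 10 µM indomethacin for 15 minutes and maintain it, constrict with 70 mM KCl substituted for sodium, then apply 100 nM acetylcholine for one minute. This isolates NO. If relaxation is preserved, choose ganglia. If it drops, hold the order until denervation without capsaicin shows whether the peptide needs nerves.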